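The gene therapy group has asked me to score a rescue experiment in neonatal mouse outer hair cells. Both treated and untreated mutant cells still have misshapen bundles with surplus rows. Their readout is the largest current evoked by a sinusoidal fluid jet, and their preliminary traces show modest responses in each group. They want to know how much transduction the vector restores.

Simply increasing the jet could break these bundles before every channel contributes, distorting the rescue score. I will choose a sine amplitude that preserves cohesion and play it twice, with a sustained push toward the tallest row in between. Only the push gets increased, cautiously, until the second response plateaus. Dividing the second peak-to-peak current by the first flags missed current when the result exceeds one. I will score the largest repeatable response. The slim support comes from inner hair cells, so I must verify that any gain requires the push.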